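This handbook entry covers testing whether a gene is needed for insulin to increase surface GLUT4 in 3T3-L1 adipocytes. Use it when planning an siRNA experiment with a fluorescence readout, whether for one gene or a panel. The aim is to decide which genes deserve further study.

1. Use parental cells and detect endogenous GLUT4. Tagged GLUT4 largely misses knockdown effects in one 3T3-L1 line, and perhaps others. Mild overexpression, matching fractionation and normal Akt inhibitor sensitivity do not exclude this.
2. Remove serum for 2 h in bicarbonate-buffered medium. Give 0, 0.5 or 100 nM insulin for 20 min to cover basal, submaximal and maximal responses.
3. Apply LM048 at 10 µg/ml for 2 h at 4°C while cells are alive, so only surface transporter is labelled. Follow with 4% paraformaldehyde and fluorescent anti-human secondary.
4. Quantify total GLUT4, since reduced abundance can mimic defective trafficking.
5. Before using any reporter, plate it beside parental cells with non-targeting, Rab10 and Trarg1 siRNAs, with and without 100 nM insulin, in three repeats. Co-stain surface transferrin receptor, because unequal responses mean transfection needs attention first.
6. If endogenous surface/total falls and the reporter matches that fall, adopt it provisionally and repeat important negatives in parental cells. In every other case, keep the whole experiment in parental cells.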